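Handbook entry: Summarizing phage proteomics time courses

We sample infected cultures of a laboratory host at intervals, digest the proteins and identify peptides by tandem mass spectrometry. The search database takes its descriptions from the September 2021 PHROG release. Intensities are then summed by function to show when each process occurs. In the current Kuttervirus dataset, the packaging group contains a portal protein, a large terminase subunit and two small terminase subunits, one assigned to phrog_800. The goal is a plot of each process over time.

Two small terminase subunits are one more than a phage normally needs. Confident peptide matches identify a protein without testing its inherited name, and a misnamed protein puts its whole signal into the wrong curve.

1. Locate both genes. Favor the one beside the large subunit, since the two usually form a pair.
2. Read the other's neighbors for clues to its pathway. In Kuttervirus, phrog_800 lies far away among nucleotide metabolism genes. Position alone cannot settle this, because phage genomes are mosaic.
3. Search all protein profiles against pdb70, since named proteins can be wrong too. Require probability above 80% and E-value below 1e-3, and inspect coverage so that one small domain does not decide the name. Expect phrog_800 to match deoxynucleoside kinases.
4. If structure and context agree, relabel it "putative deoxynucleoside kinase" and move its intensity to nucleotide metabolism, however strong the family match. Otherwise, leave it uncertain and outside both sums.
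5. Check the arrangement in relatives and log the old label, release and evidence. The new function is inferred, and abundance measurements cannot demonstrate kinase activity.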